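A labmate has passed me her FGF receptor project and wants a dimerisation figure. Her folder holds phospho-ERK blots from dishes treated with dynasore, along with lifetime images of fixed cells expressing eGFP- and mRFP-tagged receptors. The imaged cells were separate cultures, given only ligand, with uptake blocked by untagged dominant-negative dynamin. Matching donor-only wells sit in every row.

Lifetime images pool all the photons reaching the detector, whatever emits them. Dynasore carried through fixation into the mountant can therefore add a fast decay that passes for FRET, even against a treated reference. That is when I would need drug blanks and an acceptor anisotropy check.

Her dynasore went only into the blotting dishes, however, so it cannot contribute to these images. I will use E = 1 − τDA/τD as usual, taking each row's lifetimes with and without acceptor, and plot the efficiencies by condition.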